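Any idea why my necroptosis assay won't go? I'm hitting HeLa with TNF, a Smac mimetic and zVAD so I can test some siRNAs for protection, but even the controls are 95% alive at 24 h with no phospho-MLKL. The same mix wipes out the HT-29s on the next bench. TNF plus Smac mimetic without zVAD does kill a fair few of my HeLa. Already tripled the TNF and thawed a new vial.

Your HeLa almost certainly lack RIPK3, which is silenced in standard HeLa lines. Without it MLKL isn't phosphorylated, however much TNF you add. The killing without zVAD is apoptosis, so blocking caspases simply rescues them. A RIPK3 western beside HT-29 lysate will confirm it.

The easiest fix is to test your siRNAs in HT-29. Reverse transfect at 10 to 20 nM, treat 48 to 72 hours later, and include MLKL siRNA and 10 µM necrostatin-1s as protection controls. Look for phospho-MLKL at around 4 to 8 hours, before the cells disintegrate.

If you need HeLa, stably express human RIPK3, ideally inducibly, since high levels can kill on their own or bypass RIPK1.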